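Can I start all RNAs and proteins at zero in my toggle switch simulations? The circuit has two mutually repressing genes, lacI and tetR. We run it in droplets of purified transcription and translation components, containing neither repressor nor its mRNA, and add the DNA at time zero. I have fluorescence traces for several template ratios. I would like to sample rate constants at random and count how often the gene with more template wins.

Yes, zero is the right choice for those four species.

An empty start causes trouble when the real system already contains a regulator at the moment the simulation begins. The model then spends its first stretch making something that should have been there, and a competing gene can use that gap to lock in the wrong state. In that case, you would solve for the existing regulators' steady state under each parameter set and begin from there.

Your mix has no repressors or transcripts until the DNA goes in. The race to accumulate them really happens in the droplet, and its winner is what you want to predict. Loading the model with steady-state repressor would give it a head start that the experiment never had.

Set the templates to their pipetted concentrations and both mRNAs and both proteins to zero. If you model polymerase and ribosomes explicitly, use the amounts in the mix. Integrate each draw over the length of the experiment, then report the fraction in which the favored gene wins at each ratio.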